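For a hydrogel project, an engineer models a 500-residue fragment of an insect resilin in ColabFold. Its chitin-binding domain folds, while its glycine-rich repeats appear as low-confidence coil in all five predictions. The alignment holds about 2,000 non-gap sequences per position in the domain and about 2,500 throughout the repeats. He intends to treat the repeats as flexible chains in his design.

**Which detail would catch a specialist's eye?** The repeats are deeply aligned, with even more sequences per position than the folded domain.

**Why does that matter?** Coil can be a search artefact when MMseqs2 leaves repeats nearly empty, and Jackhmmer is then worth running. Here there is no such gap to fill, so he should expect little from switching.

**How should he proceed?** He should keep the existing prediction and use flexible chains as his working assumption. Some repeats really are disordered, and that reading suits an elastic protein like resilin.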